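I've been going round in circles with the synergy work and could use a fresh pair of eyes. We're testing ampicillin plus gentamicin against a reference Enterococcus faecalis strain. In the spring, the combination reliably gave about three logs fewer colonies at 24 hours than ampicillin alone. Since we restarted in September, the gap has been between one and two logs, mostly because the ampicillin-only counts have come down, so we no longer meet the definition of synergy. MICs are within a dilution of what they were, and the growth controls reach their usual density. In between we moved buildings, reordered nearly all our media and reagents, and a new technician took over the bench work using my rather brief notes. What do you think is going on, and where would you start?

My best bet is that the inoculum's growth phase changed with the handover. Ampicillin kills actively growing enterococci better than cells from an overnight culture, which could shrink your gap without changing MICs or final control densities. A lower starting count is next, followed by different broth.

Start by watching the technician do a run, and compare spring and September time-zero counts and broth labels. Then test overnight and log-phase inocula side by side, in old and new broth if available, matched to your spring CFU per mL. Include untreated, single-drug and combination flasks, counting at 0, 4 and 24 hours.

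If neither factor matters, return to the frozen strain, make fresh drug stocks corrected for potency, and check incubator temperature and shaking. New agar or plating technique might also miss ampicillin-damaged cells without affecting controls, so compare plate counts with most probable number counts in the same broth without drug, using washed samples from each flask. Write whatever restores the result into the protocol, and report that the synergy depends on it.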